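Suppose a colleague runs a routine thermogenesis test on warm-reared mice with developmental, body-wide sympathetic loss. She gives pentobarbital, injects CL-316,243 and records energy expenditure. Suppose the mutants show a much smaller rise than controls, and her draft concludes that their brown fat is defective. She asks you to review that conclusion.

The conclusion is premature. Such mice can respond poorly under pentobarbital even when their brown fat tests normal, and much of that deficit depends on anesthesia, for reasons still unsettled. She should repeat the challenge awake at 33 °C, giving saline and then 1 mg/kg CL-316,243, and compare genotypes within each sex, adjusting for weight. This can remove most of the gap, though males may retain some. She should also measure respiration in isolated brown adipocytes. Ask her to drop the claim unless those cells respond poorly too.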